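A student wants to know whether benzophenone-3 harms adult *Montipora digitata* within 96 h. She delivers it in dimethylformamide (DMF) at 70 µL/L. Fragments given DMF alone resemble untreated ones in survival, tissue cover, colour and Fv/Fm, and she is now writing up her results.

Such data arise when a carrier is chosen to meet the conventional 100 µL/L limit.

**Were her solvent controls unstressed?** She cannot tell. Her dose can trigger mesenterial filament ejection, while her endpoints can miss even far higher doses.

**How should she dose instead?** She should stir excess compound in seawater, in glass, for at least 48 h at test temperature, let it settle for an hour, and dilute the central 80%.

**What if DMF is indispensable?** She should target 6 µL/L or less, which is not proven safe, and score ejection microscopically in both controls.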